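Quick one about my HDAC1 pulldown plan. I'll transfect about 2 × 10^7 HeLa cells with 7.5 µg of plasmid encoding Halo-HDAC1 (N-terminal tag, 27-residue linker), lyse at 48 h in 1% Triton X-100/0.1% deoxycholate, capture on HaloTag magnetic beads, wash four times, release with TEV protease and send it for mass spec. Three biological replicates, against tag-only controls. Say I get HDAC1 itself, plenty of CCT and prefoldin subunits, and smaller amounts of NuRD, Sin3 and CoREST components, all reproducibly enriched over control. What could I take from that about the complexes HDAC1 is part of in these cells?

Reproducible enrichment over tag-only tells you these proteins come down because of the HDAC1 portion of the fusion. It doesn't tell you that the fusion behaves like native HDAC1, and the pattern makes me doubt that it does. Prefoldin delivers unfolded clients to CCT, so plenty of both with little corepressor suggests that much of your bait is still waiting to fold.

Could the tag be responsible? HDAC1's catalytic domain starts almost at the N-terminus, and partners such as MTA1 and RCOR1 wrap around that domain, whereas the C-terminal tail is flexible. You would be putting roughly 33 kDa of Halo at the more sensitive end. The linker may help, but doesn't guarantee normal folding or assembly. Transient overexpression could produce the same pattern by outrunning the supply of partners. Your control and replicates can't expose either effect, and both would shift the very proportions you want to interpret.

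I'd run C-terminal HDAC1-Halo alongside at matched, preferably low, expression, compare partners and deacetylase activity per amount of bait, and use an endogenous HDAC1 immunoprecipitation as the reference. More corepressor and less chaperone after moving the tag would implicate its position.

For now, you could conclude that some of the fusion joins NuRD, Sin3 and CoREST, as expected for HDAC1. You couldn't conclude that these are minor homes for native HDAC1, or that it mainly resides with CCT and prefoldin.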